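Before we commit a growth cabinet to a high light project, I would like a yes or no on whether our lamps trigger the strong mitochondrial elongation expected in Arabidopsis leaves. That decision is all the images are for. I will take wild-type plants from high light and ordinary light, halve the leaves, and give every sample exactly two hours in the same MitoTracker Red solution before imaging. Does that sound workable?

It does, and you can use the plants you have. This staining procedure misleads people who treat its lengths as normal values, because mitochondria in the soaked leaves measure longer than those in unstained reporter leaves. It may also misjudge how large a treatment effect is. For either purpose, you would want freshly mounted reporter tissue.

You are asking only whether strong elongation occurs, and your groups will be stained identically. The high light response remains visible on top of the raised baseline. Since you will not be quoting a normal length or an effect size, the extra length cannot put a false value into your result.

Stagger the start times so that each sample really does reach the microscope after two hours, since in practice longer incubation gives longer mitochondria. Alternate between the light treatments, use several plants from each, and keep the cell layer and imaging settings constant. Code the files before measuring, then compare the groups. If the high light leaves show clearly longer mitochondria, book the cabinet.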